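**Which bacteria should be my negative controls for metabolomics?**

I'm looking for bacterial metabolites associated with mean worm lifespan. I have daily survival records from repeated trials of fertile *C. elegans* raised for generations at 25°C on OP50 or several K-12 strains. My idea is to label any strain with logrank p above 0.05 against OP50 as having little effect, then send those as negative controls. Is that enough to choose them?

No, because your negatives could include foods that add around 15% to mean lifespan. These diets mostly change early-adult mortality, and later deaths dilute that signal in logrank, so its p-value cannot bound the effect.

Compare each strain with OP50 using the early-weighted Wilcoxon test, `survdiff(Surv(day, dead) ~ strain + strata(trial), data = pair, rho = 1)`, correcting for multiple comparisons. Report both tests, mark Wilcoxon as post hoc, and prespecify it for a confirming trial. Choose negatives only where the confidence interval for the Kaplan-Meier mean difference excludes effects you care about.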